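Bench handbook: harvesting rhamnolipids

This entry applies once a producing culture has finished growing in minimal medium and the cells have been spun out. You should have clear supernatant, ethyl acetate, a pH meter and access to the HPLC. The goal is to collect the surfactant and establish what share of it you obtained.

1. Reserve some supernatant, because recovery needs a starting value.
2. Bring the rest to pH 3.0, reversing overshoot with NaOH. Going much higher or lower encourages a middle layer that appears to trap product.
3. Shake with one-fifth volume of ethyl acetate for 30 minutes, then centrifuge to reveal the boundary.
4. Divide organic rhamnolipid mass by starting mass, using concentration times measured volume. The water can lose over 98% while the solvent gains far less.
5. If a middle layer persists, compare recoveries across pH 2–5, since the optimum is only approximately known.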